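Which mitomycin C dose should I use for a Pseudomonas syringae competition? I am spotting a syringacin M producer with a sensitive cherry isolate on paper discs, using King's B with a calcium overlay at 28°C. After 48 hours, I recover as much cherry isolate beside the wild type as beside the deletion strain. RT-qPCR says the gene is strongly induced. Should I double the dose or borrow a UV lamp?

Try drying before either. You already have expression, but the protein probably isn't escaping, and drying releases it.

After 16 hours of co-culture, take the discs off the agar and seal them in a chamber with saturated MgCl₂ (about 33% humidity) for 4 hours. Put them on fresh overlays unrinsed, and count at hour 48, because suppression emerges with regrowth.

Treat both mixtures identically, since drying itself kills. Then log10(cherry CFU with deletion / cherry CFU with wild type) should turn positive. Evidence across strains is thin, so run undried pairs alongside.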